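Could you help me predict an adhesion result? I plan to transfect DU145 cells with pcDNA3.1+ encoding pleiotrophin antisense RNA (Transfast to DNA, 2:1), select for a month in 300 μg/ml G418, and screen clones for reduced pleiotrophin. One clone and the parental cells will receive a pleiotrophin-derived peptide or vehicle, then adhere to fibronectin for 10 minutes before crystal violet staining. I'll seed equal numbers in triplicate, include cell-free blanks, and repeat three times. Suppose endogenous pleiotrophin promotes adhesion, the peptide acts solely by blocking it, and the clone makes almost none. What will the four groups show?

Short adhesion assays were built around cells whose ready-made integrins grip a coated surface, with crystal violet reporting how much cell material survives washing. They rely on receptors surviving harvest and on similar staining per cell. DU145 is an adherent epithelial line with fibronectin-binding integrins, so it fits well. Ten minutes captures early attachment, when differences in rate are most visible. Harsh trypsinisation could strip surface pleiotrophin and shrink the effect, but gentle, identical detachment and a brief recovery with peptide or vehicle should preserve it.

The comparison also assumes that the clone differs from its parent mainly in pleiotrophin. Transfection, the backbone, G418 or chance clonal variation could shift its adhesion. To reverse the prediction, however, that shift would have to raise adhesion enough to cancel a near-complete loss of pleiotrophin. Acute transfection stress will be long gone, and there is no particular reason to expect such a gain from this vector or selection. A baseline shift also would not create a peptide response, since each line has its own vehicle control. Empty-vector cells or rescue with added pleiotrophin would help you attribute the exact size of the gap.

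Expect parental cells with vehicle to adhere most and parental cells with peptide to adhere less. The clone with vehicle should also be low, near the treated parental cells, or below them if blockade is incomplete. The clone with peptide should show little or no further decrease, because almost no target remains. All four should exceed the blanks, since integrin attachment persists without pleiotrophin.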